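When a bacterial double deletion is recovered only with one gene supplied on a plasmid, it is natural to assume synthetic lethality and turn to depletion. Yet the finished mutant can live without the plasmid. Vibrio cholerae O395 Δhnox ΔnosP, built with hnox on an arabinose-inducible, kanamycin-resistant pBAD plasmid, is viable once cured. It grows almost like wild type, with a very modest lag in minimal medium.

Without the plasmid, sucrose counterselection keeps returning the second locus to wild type. Why direct construction fails is unknown, and it isn't established that hnox itself is what lets the plasmid route succeed.

The mutant also carries a small unintended deletion in the succinate transporter gene nadC, present before and after curing. The cured strain does not owe its survival to this loss: restoring nadC on a plasmid leaves growth unchanged. Deleting nadC alone does not significantly change several transcripts that are altered in the mutant. The unintended deletion may have arisen by chance, but that isn't proven, and it could instead have helped cells through counterselection.

Curing by passage works for obtaining a usable null:

1. Passage the mutant in LB without kanamycin, then replica plate with and without kanamycin to find sensitive clones.
2. Sequence the genome before and after curing, and report the full genotype.
3. Test any extra mutation by restoring the gene, confirming its expression and measuring growth. Also delete that gene alone and check your phenotype.
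4. Assay the cured strain beside wild type and both single mutants, without kanamycin or inducer.

This mutant grows plasmid-free in LB, in glucose minimal medium with 3 or 30 μM added iron, and on succinate. It does have a modest survival defect at high doses of the nitric oxide donor DETA-NONOate. Don't assume it is a clean double null for proteome, phosphoproteome or metabolite comparisons, which need their own nadC control. Viability after curing isn't established for other gene pairs, strains or species.

For a new mutant, passage it beside a parent carrying the same plasmid for a few days without antibiotic or inducer, then screen about 100 colonies of each for plasmid loss. Depletion, with residual protein measured, remains appropriate if only the parent loses the plasmid, or if cured clones are very sick or depend on suppressors.

Before settling for depletion of a gene you supplied during construction, try curing the plasmid.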